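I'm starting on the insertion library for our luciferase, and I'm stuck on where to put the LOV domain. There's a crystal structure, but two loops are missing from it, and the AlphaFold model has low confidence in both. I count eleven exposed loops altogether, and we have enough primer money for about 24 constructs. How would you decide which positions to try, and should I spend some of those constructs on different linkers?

I'd spend about 14 constructs on positions and save ten for linkers in a second round, since linker tuning rarely rescues a site that isn't coupled to activity.

Try one insertion in each of the eleven loops, then a second in your best three. Favour short, tight loops joining helices or strands that run into the active site or a hinge. Within each, choose a variable, outward-facing residue, avoiding substrate contacts and any dimer interface. Give the two missing loops one construct each unless they are conserved or cover the active site. They are probably flexible, so may tolerate insertion but absorb the switching motion.

Assuming AsLOV2, start with residues 404 to 546 and a single glycine at each junction. Measure activity in light and dark alongside the parent enzyme, then take the best two or three sites forward. If one is bright but barely switches, remove the linkers or trim a loop residue or two. If it switches but is dim, add a residue or two per side. If nothing switches, spend the remainder on neighbouring positions in the tolerant loops.

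To save primers, use Golden Gate with one shared LOV fragment and encode the linkers on the backbone primers. Read immediately after illumination, because AsLOV2 resets in about a minute, and confirm hits with the light-insensitive C450A mutant.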